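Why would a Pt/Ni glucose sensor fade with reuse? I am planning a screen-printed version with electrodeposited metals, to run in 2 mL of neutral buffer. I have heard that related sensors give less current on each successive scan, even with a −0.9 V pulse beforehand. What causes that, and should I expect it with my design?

The cause is unsettled, although the loss itself is real on laser-made carbon nanofiber electrodes with 1:3 Pt:Ni, in drops of neutral buffered saline containing 10 mM glucose. The pulse makes hydroxide at platinum so that oxidized nickel can oxidize glucose, but it does not maintain the response.

On those electrodes, the remedy is 60 s at −0.2 V versus Ag/AgCl after each scan, followed by a change of solution. That works better than 0 or +0.2 V. It may free gluconate bound to nickel, but it could instead reset the nickel oxide or the local pH, so its success does not prove fouling.

Your construction differs, which is a reason to check. Condition replicate electrodes and repeatedly measure a high standard in fresh solution. Between scans, compare 60 s at open circuit, −0.4, −0.2 and 0 V. Look at raw currents, since ratios can disguise a decline. Open circuit doing equally well means you can omit the hold, while drift at every setting makes a brief anodic pulse worth trying. Adopt the setting that drifts least.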